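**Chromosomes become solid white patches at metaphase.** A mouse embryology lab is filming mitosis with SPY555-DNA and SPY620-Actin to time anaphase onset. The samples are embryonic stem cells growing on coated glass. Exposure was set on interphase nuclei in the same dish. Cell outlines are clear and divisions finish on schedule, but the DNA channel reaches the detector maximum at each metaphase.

Shorten the DNA exposure. In mouse zygotes, saturation with these dyes can follow a change of preparation: removing the zona pellucida reportedly boosts labeling, so settings from intact zygotes may be excessive. Cultured stem cells have no zona, so that explanation does not apply and acid Tyrode's has no role. Condensation is simply concentrating the labeled DNA.

Find a bright metaphase plate, reduce exposure or laser power until its peak sits comfortably below the detector limit, and confirm that interphase nuclei remain visible. Then resume filming with the same staining.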